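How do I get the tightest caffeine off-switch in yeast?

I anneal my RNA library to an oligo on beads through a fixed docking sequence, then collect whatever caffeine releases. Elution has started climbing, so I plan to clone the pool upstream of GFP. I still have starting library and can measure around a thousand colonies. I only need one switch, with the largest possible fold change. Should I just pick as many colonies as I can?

Best answer: Save most of those wells for a second selection. Capture-SELEX finds switches efficiently, but aptamers that fold up their docking sequence wash away, and your strongest could be among them.

If caffeine can be tethered with its binding groups exposed, run about ten separate column SELEX rounds from your starting library. Once capture hits repeat, screen late column pools clone by clone, even if they look dead overall. Catching a hit of frequency f with 95% probability takes about 3/f colonies. Nobody can promise columns will win, so compare each arm's best.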